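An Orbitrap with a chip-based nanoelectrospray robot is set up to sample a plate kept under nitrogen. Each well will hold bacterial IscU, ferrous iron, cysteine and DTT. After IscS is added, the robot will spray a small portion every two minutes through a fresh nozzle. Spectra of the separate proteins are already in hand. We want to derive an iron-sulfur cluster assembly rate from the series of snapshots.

Each spectrum reports chemistry that took place in the liquid being sprayed. If both forms of IscU ionize similarly, the cluster-bound fraction is f = bound signal/total IscU signal, and the initial rate is v = [IscU] × df/dt, using the total IscU concentration.

Now write v = b × v(reference), where b is the buffer's effect relative to a conventional assay medium. The spectra give only this product, so no improvement in resolution can reveal b. Two requirements follow.

First, b must be large enough for assembly to be observable. The customary ammonium acetate inhibits IscS-driven assembly, so fill the wells with deoxygenated 200 mM ammonium formate, pH 8.0.

Second, b needs its own measurement, because formate also inhibits somewhat. Follow matched anaerobic reactions at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Convert absorbance to ε = A/([IscU] × path length). Then b ≈ initial slope in formate/initial slope in Tris.

Confirm that the snapshots track the optical formate curve, and use v for comparisons within formate. It is not a physiological rate.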